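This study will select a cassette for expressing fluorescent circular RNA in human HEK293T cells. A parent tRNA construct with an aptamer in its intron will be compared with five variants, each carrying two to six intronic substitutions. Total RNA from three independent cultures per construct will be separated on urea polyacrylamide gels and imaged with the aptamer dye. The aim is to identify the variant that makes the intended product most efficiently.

Product identity will be assigned by junction sequencing, and no variant will be rejected for band position alone. Residual folding can retard a correctly spliced circle in urea, so a mobility criterion could discard a good cassette. Evidence on the frequency and size of such shifts is too thin to set a tolerance.

**Identity.** We will amplify cDNA from every construct with outward-facing primers and compare the junction with that predicted from its precursor. Members of a doublet will be excised and sequenced separately, as both may carry the same junction. Only retained exon bases or missing intron bases will count as altered boundaries.

**Ranking.** Correctly joined variants will be ranked by circle / (circle + precursor), averaged over cultures. Both species will also be normalized to a loading control to expose precursor instability. We will flag estimates for any variant whose in vitro transcript gives less aptamer fluorescence per unit of total RNA stain than the parent.

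**Reporting.** Unsequenced shifts will be listed as unexplained. Shifts with matching junctions will be listed as showing no detected splice-site change, with shape or modification as the leading, untested causes.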